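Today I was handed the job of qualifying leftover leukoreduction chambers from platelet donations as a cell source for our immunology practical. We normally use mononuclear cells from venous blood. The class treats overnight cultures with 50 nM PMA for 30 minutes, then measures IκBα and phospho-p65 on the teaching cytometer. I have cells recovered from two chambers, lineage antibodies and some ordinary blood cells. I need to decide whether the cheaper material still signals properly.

These histograms arise when PMA activates protein kinase C, which switches on IκB kinase, leading to IκBα destruction and p65 phosphorylation. That chain runs in T cells without ionomycin. My instinct from cytokine staining would be to forgive a half-responsive CD3 gate, but then I could approve damaged cells.

So my main requirement is that essentially all T cells, and all B cells, move toward less IκBα and more phospho-p65. I'll overlay each lineage on its own vehicle sample. Overlapping tails are fine, while a substantial second peak sitting at baseline needs explaining.

I shouldn't reject a chamber over quiet monocytes, since no robust PMA response is expected from them at this point. They'll get a separate tube with 100 ng/mL ultrapure LPS.

The pattern hasn't been established broadly, and I can't assume it covers chamber cells, so I'll process the venous cells in parallel. If both sources leave T cells behind, I'll examine our PMA, warming and fixation. If only the chambers do, I'll look into their storage and recovery before approving them.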